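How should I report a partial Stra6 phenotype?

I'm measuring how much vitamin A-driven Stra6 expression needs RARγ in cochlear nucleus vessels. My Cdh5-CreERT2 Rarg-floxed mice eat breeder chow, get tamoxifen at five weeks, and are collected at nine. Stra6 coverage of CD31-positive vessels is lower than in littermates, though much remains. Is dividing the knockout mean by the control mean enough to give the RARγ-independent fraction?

No, because that ratio also counts expression established during the five weeks when your knockouts still had RARγ. Such staining can hang around for a couple of months, so postponing collection may not help. Surviving protein is a plausible explanation, though unproven.

Keep this cohort as a maintenance comparison, and use new pregnancies to deplete first, delete second, and refeed last. Remove dietary vitamin A from E14 through five weeks of age, checking pup health. Don't substitute a reduced-vitamin diet at weaning, which leaves bright regions largely unchanged. At four weeks, give everyone three daily 2 mg tamoxifen injections i.p. Feed 14,000 IU/kg vitamin A from week five and perfuse at week six. That final week restores control staining, while knockouts must build theirs without the receptor.

Also collect never-refed animals of both genotypes. Your independent fraction is then the knockout's gain over its depleted baseline divided by the control's gain over its own. Analyze intense staining separately, and confirm recombination, low baselines, and full control recovery before quoting the number.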